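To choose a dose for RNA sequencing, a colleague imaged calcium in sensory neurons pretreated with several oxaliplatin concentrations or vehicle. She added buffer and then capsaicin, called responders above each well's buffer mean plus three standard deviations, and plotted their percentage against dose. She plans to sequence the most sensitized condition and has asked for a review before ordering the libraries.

Rescore before choosing. Higher doses may make neurons respond to buffer itself, lifting their thresholds so that the most sensitized condition looks weak.

Choose one limit, C, between pooled vehicle buffer noise and clear capsaicin signals, provided these separate. Recount capsaicin responders using `min(well's buffer mean + 3 SD, C)` on baseline-subtracted peaks. Alongside that curve, plot the percentage of buffer responses above C, since mechanical responders can also contribute to the capsaicin count. Order the libraries once the choice of dose holds across reasonable values of C.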